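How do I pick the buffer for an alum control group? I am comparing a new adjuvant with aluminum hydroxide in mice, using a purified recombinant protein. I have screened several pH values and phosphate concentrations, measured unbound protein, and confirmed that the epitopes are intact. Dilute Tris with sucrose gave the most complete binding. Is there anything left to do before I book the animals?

Yes, you still need to set the ionic strength. Adsorption does not rank potency. In nearly salt-free buffer, aluminum hydroxide can hold almost all the antigen and still raise less antibody than it would with salt at the same pH. The penalty might reach roughly tenfold in the antigen dose needed, which would flatter your new adjuvant.

1. Calculate I = ½Σcz² for the mixture you will inject, where c is each ion's concentration and z is its charge. Include dilution by the adjuvant stock. At pH 8, 10 mM Tris gives only about 5 mM, and sucrose adds nothing.
2. Start from final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. This is the change that matters most. PBS is an alternative, although phosphate competes for the adjuvant surface.
3. Measure adsorption and conformational epitopes again in each final buffer. Binding of 70–80% is no reason to discard a candidate, but binding below about a fifth is a warning.
4. Standardize mixing and holding times, and monitor particle size or settling. Aim for consistency, since no best size is established.
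5. Compare candidates in mice at one aluminum dose and about three antigen doses, such as 0.1, 1 and 10 µg. Select by antibody response across the range, preferably with a functional assay too. With room for just one alum arm, use Tris–NaCl.
6. Include antigen alone to show that the alum works. Compare the adjuvants after every injection, because a tie can become a gap after boosting.

The direct evidence is limited to one antigen and mouse strain, so the size of the effect is uncertain. Charge screening and aggregation may explain it, but that is unproven. Keep your low-salt version as an extra arm to test it yourself, and reconsider 140 mM if your protein precipitates or largely desorbs.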